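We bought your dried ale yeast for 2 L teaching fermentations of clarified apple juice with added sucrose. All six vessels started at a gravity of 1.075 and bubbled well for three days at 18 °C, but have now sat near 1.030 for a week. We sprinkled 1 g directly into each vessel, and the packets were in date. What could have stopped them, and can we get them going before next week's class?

My best bet is that the yeast ran short of nitrogen, and you have a good chance of restarting them in time. Clarified apple juice is low in usable nitrogen and vitamins, and sucrose adds none. Your pitch rate and temperature were reasonable, and the roughly 6% alcohol so far is well within an ale yeast's range.

First check how you measured gravity. Alcohol makes a refractometer read high, and a finished cider of this strength can show around 1.025 to 1.030. If a hydrometer in a degassed sample reads near 1.000, they are simply done.

If the stall is real, move them to 21 to 22 °C and swirl up the sediment, which also covers the next likeliest causes, early settling and cold nights. Add about 1 g of complete yeast nutrient per vessel, slurried in water. Swirl out the gas first, or they may foam over.

Starved yeast responds poorly to late feeding, so I would also repitch today, ideally with a wine strain such as EC-1118. For each vessel, rehydrate 2 g in 20 mL of water at 35 °C for 20 minutes, then add 100 mL of juice diluted by half with water, plus a pinch of nutrient. Once it is foaming, add an equal volume of stuck cider, wait a few hours for bubbling to resume, and pitch it. Expect gravity to fall within two or three days, though finishing may take a week or more.

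Check the pH too, since excess acidity is the other plausible contributor. If it is below 3.0, bring it to about 3.4 with potassium bicarbonate in 0.5 g/L steps.

If nothing moves by day three, start fresh juice so the class has active fermentations to compare with the stuck ones. Next time, aerate well and add 1 g of complete nutrient per vessel at pitching, then 1 g of diammonium phosphate a day or two later.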